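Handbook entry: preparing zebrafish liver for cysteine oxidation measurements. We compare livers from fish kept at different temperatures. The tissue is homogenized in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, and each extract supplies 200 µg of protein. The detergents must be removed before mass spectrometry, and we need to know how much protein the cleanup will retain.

Use SP3, in which ethanol drives protein onto carboxylate magnetic beads, and expect about 90% capture or better.

1. Include 100 mM N-ethylmaleimide at lysis to block free thiols, except in total-thiol controls. Shear the DNA, which hinders binding, and incubate for 30 minutes at 55 °C.
2. Keep the extract at pH 6.0, which limits artificial oxidation. Standard protocols suggest pH 7 or higher, but adjustment is unnecessary. Although beads and SDS-coated proteins are both negative, capture remains efficient, probably because denatured protein aggregates in ethanol.
3. Mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes to disperse them.
4. Add 400 µl of absolute ethanol to trigger binding. Shake for five minutes and magnetize for two.
5. Assay the supernatant against matrix-matched standards, because the evidence comes from albumin and mammalian lysates and may not extend to fish. The fraction lost is concentration times supernatant volume, divided by input mass.
6. Wash twice with 80% ethanol to remove detergent.
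7. Digest in 50 mM HEPES, pH 7.7, with trypsin and Lys-C, each at 1:100 by mass, for thorough cleavage. Elute again and pool.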